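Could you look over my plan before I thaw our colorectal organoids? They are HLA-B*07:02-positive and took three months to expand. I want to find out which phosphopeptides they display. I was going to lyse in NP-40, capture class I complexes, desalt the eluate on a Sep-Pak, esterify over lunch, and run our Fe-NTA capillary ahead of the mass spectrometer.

Swap the Sep-Pak for a hydrophilic interaction (HILIC) tip, since C18 can discard hydrophilic ligands yet retain signal-suppressing NP-40 and polymers.

Supplement your lysis buffer with Benzonase (100 U/mL) and MgCl₂ (2 mM), omitting EDTA, so DNA won't obstruct the capillary. Bind the purified peptides to 10 µL polyhydroxyethyl aspartamide in 90% acetonitrile/20 mM ammonium formate (pH 3). Rinse with that solvent and release them with 50% acetonitrile/0.2% acetic acid. Once they are dry, run two 15-minute esterifications, because a lunch hour encourages byproducts. Validation remains limited, so track recovery with spiked phosphopeptides.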